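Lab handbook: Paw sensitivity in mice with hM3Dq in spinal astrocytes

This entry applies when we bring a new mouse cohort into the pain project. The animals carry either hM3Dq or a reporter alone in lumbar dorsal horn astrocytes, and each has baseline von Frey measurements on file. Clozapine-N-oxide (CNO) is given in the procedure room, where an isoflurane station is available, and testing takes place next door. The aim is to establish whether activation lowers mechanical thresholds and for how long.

1. Habituate the mice, inject CNO intraperitoneally while they are awake, and release them immediately. This step matters most. Touch and movement during the first minutes of activation appear to make nociceptive synapses strengthen, and without that input they weaken. Anesthesia for dosing can therefore remove hypersensitivity long after the animal wakes.

2. Pilot the dose. The evidence comes from male rats, for which 3 mg/kg is the usual starting point, so confirm the response in our mice and in each sex.

3. Handle every mouse alike and film at least 15 minutes after dosing, because activity is effectively part of the treatment.

4. For spinal delivery, implant a catheter days ahead and pilot awake dosing. Intrathecal delivery and light or brief anesthesia are untested, so treat them as risks.

5. If anesthesia is unavoidable, inject through a preimplanted cannula to minimize touch, and add an awake-dosed positive control. Give CNO to reporter mice in both conditions. Anesthetizing every group equally does not recover a lost effect.

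6. Measure thresholds at about 1.5, 4.5, 24 and 48 hours. If mice behave like rats, awake-dosed animals will become sensitive and recover in about two days, while those anesthetized through the first 10–15 minutes will stay near baseline. Do not expect analgesia merely because synapses weaken.

7. Subtract each mouse's baseline, then calculate the mean hM3Dq change minus the mean reporter change to remove nonspecific CNO effects. Compare this difference between dosing conditions, using pilot variability to set group sizes.

8. Before accepting a null result, verify receptor expression and hypersensitivity in the awake group. For supporting evidence, stain separate animals for c-Fos at 90 minutes. Anesthetized dosing should label more Pax2-positive inhibitory neurons and fewer presumed excitatory neurons, because anesthesia appears to redirect the response to astrocyte activation.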